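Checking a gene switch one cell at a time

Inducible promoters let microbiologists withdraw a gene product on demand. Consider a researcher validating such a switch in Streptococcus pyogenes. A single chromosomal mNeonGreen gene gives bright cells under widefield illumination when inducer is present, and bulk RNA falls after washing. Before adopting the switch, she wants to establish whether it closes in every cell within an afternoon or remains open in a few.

Because leftover reporter obscures switching, she needs an ssrA degradation tag that preserves visibility. The conventional ASV variant leaves single-copy mNeonGreen barely detectable in this organism. The better choice is LDD, nominally non-degradable, which keeps cells visible while roughly halving their signal in three hours without translation. As this behavior is documented only narrowly, she should verify brightness against promoterless cells and measure decay after blocking translation, using half-life = t × ln(2)/ln(F(0)/F(t)) on background-subtracted values. She can then look for cells fading more slowly than degradation and growth dilution predict.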